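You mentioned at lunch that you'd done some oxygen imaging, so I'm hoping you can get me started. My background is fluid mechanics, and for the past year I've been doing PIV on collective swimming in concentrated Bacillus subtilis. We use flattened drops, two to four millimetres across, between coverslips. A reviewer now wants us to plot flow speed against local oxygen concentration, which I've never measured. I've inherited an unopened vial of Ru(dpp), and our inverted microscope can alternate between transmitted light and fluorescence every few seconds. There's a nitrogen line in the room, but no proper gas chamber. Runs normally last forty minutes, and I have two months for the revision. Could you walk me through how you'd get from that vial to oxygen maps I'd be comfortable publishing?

I'd embed the dye in a thin silicone film on your bottom coverslip, which limits contact with the bacteria. Oxygen quenches its emission, so brighter means less oxygen.

- Dissolve it at about 1 mg/mL in dichloromethane, mix roughly 1:1 with uncured PDMS, let the solvent evaporate in a hood, then spin-coat and cure. Aim for 10 µm, since thick PDMS carries oxygen under the drop.
- Excite near 460 nm and collect around 610 nm, taking one short exposure every ten seconds between PIV bursts.
- Make a gas chamber from a lidded dish with an inlet, outlet and your coverslip as its floor. Record the same field under humidified nitrogen and air at the working temperature.
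- Subtract background and apply I0/I = 1 + K[O2] pixelwise, with I0 from nitrogen and K from air. Check one or two intermediate mixtures, because films often respond nonlinearly.
- For the reviewer, show that a cell-free drop stays flat for forty minutes, calibration holds afterwards, and neither film nor blue light changes swimming speed.

Also image a dense drop under nitrogen. If it differs from the cell-free zero, scattering is probably contributing. Calibrating with killed cells at matching density helps, but is only reliable where cells stay mixed. Yours may stop swimming and settle in an anoxic centre, so check in transmitted light. If they do, outline that core in every frame, label it inferred anoxic, and convert and plot only the motile shell. Oxygen should approach zero at the core boundary.

Allow two weeks for the film. If it stays patchy or barely responds, switch to commercial oxygen nanoparticles in the suspension. Masking matters more then, because settled cells lie between the objective and the probe, dimming it and mimicking oxygen.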